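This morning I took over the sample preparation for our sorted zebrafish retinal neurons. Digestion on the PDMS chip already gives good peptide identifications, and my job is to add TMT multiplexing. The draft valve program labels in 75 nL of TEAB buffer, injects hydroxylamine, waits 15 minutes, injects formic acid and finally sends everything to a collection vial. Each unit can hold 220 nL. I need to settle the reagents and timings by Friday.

The acid meets the hydroxylamine before anything leaves the PDMS. That pairing is routine in a vial, but in this polymer it can darken the channels and raise bubbles that shift sample or stall the flow.

I'll load that reagent line with 200 mM Tris, pH 8, so its primary amine can take up the surplus TMT. Following the hour of labeling, a 25 nL injection gives 50 mM. I'm also changing the wait to 60 minutes with shaking, because the liquids may take around 20 minutes just to mix. Then 100 nL of 10% formic acid brings me to 5% and 200 nL, within capacity. Pooling and C18 desalting come afterward.

I briefly wondered about removing the bicarbonate too, but Tris keeps the chambers clear with TEAB still there.

Nobody has established a safe hydroxylamine concentration, so simply diluting it would be guesswork. The evidence comes from just one platform, and tomorrow I'll run my revised program without neurons and compare pictures from before and after the acid.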